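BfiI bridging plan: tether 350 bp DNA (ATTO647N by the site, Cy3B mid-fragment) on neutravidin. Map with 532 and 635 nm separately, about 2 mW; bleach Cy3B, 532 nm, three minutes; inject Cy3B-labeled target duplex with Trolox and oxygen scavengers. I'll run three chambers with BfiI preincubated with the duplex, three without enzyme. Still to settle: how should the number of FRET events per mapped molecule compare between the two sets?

I need each mapped acceptor to survive until a donor arrives, so I start with the bleach. ATTO647N is photostable and absorbs at 532 nm at only a few percent of its peak. The mid-fragment Cy3B should be tens of nanometres away, too far to excite it by FRET. Erasing the comparison would require losing nearly all acceptors, whereas I expect modest loss in both sets. A brief 635 nm image after bleaching would let me count only survivors.

Next I follow the DNA. BfiI cuts without magnesium, so omitting metal would not protect it. Active enzyme could cut the duplex during preincubation, or cut the tether and release a label, depending on dye placement. I am assuming the cleavage-deficient mutant appropriate to a bridging assay, and would confirm that before starting.

Finally, the duplex has to reach the acceptor. A BfiI dimer has two DNA-binding domains, so it can carry one duplex and capture the tethered site, unless a large duplex excess fills both. Without enzyme, nothing holds the dyes within a few nanometres for a camera frame. Surface sticking may give donor spots, but rarely FRET.

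I expect clearly more FRET events per mapped molecule with BfiI, and close to none without it. The exact ratio depends on concentrations and background, so I cannot predict it from these details. With cleavage-deficient enzyme and duplex at or below the dimer concentration, I would run this as planned, comparing events per surviving acceptor over equal recording times.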